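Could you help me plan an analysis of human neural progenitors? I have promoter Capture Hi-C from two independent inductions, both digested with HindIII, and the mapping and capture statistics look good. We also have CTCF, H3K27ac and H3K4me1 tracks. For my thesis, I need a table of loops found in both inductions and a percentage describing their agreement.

Count a loop as reproduced when the same bait has a nearby call in the other induction, starting with a 20 kb allowance. Even good libraries catch so few ligation products that one peak often gets assigned to different fragments. Demanding identical coordinates would throw many shared loops away.

1. Filter out trans pairs and pairs joining two baits.
2. For each induction, apply loess with span 0.05 to counts within 1.5 Mb of each bait.
3. Search for maxima using sliding windows of 20 covered fragments, then 50. No calling parameter matters more. The wider window yields fewer, firmer calls and leans toward short distances.
4. Accept a maximum if its smoothed height beats exp(mean(ln count)), calculated over that bait's covered fragments in the same 30 kb distance bin.
5. Plot the distance from each call to its nearest same-bait counterpart in the other induction. Spend your time here, and adjust the 20 kb allowance to where the cluster of short distances fades.
6. Put calls supported in both inductions into your table. Quote exact and tolerant matches out of each induction's total.
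7. Overlay the smoothed profiles after quantile normalization, looking for shared peaks beneath unmatched calls.
8. For each chromatin track, divide the proportion of called other ends on peaks by the proportion of all mappable non-bait fragments on peaks. Compare this indirect measure of accuracy with and without the allowance.

This is ChiCMaxima-style calling, so expect exact agreement under 10% and perhaps 35-40% within 20 kb. GOTHiC can approach 50% exactly without delivering better loops. Treat these as rough guides, because other groups' experience is mixed. Test CHiCAGO on your inductions with the same matching rules, and run them jointly if you adopt it for the final table.

In the thesis, describe contacted regions, since this allowance is too broad to assign individual enhancers.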